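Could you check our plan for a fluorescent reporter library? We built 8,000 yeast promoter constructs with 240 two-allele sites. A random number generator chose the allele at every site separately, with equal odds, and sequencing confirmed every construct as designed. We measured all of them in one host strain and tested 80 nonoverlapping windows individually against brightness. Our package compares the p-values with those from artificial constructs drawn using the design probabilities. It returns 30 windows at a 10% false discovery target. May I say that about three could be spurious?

Yes, that is a reasonable rough allowance, and you can keep your package.

The artificial constructs are called knockoffs. They need extra scrutiny in natural populations, where a window tested alone can pick up signal from correlated causal variants. Hidden Markov model knockoffs, even with 50 states, can then exceed the target for common as well as rare variants, plausibly because they reproduce too little of the correlation. In that setting I would use sequential regression knockoffs and validate them together with the score.

Your alleles, however, were assigned independently with known odds, and every construct was measured. There is no linkage for the generator to miss, and chance correlations affect real and artificial sites alike. Finish in the ordinary way.

1. Keep the 80 windows as defined. No sites need clustering, since none are linked.
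2. Keep the M knockoff sets drawn from the design probabilities. Five is typical. Do not redraw them in search of a longer list.
3. Calculate T = −log10(p) for the real and artificial versions of each window, with the same test and any plate covariates. A single host strain needs no ancestry adjustment.
4. Record which version scores highest, and subtract the median of the remaining scores to get the margin.
5. For each cutoff t, count the real winners R and knockoff winners K with margins of at least t. Use the smallest t for which (1 + K)/(M × max(1, R)) ≤ 0.10, and retain the real winners that reach it.
6. Report your 30 windows with an allowance of about 0.10 × 30 = 3 false ones.

The target limits the average false fraction over repeated experiments, so this particular list could contain somewhat more or fewer than three.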